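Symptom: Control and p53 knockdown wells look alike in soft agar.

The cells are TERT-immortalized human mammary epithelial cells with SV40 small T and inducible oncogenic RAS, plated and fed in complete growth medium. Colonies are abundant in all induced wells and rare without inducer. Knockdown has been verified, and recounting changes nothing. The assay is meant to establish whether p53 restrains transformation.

Likely cause: Uninterrupted EGF, insulin and hydrocortisone can support colonies even when p53 works. Extra replicates will not lower this background.

Remedy: Delay those three supplements until day 3. Wash uninduced cells in supplement-free medium, then plate with the supplements absent from the base agar, cell layer and overlay. Include the RAS inducer in every layer from day 0. On day 3, resume complete medium plus inducer, using equal volumes in all wells. Refeed every two to three days and score at about three weeks.

Verification: This timing rests on a single cell system, so test both lines on the old and new schedules together. Control colonies should become scarce while knockdown colonies remain plentiful.

If the problem persists: Check for serum or pituitary extract, confirm that the controls have functional p53, and extend the delay. If both lines fail to grow, assess viability and reduce the delay.

Reporting: State that the cells underwent transient supplement deprivation, since stress tolerance may contribute to the difference.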